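A maize geneticist would naturally assume that a mutation restoring pollen fertility must appear in every fertile descendant. But fresh mutations elsewhere can also restore it, and breeding selects them, so that rule can eliminate the correct gene.

Brain imagers similarly trust software to discard dim pixels as lying outside the brain. When EEG equipment darkens real cortex, that goes too. Each filter assumes that all true cases look alike.

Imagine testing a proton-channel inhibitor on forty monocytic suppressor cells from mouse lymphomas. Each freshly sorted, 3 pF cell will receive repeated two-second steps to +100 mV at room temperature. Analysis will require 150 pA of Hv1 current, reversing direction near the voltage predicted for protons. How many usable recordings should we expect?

Here too, admission depends on a standard set by stronger examples, which weak ones fail however real they are. The size limit resembles the brightness filter, and reversal the supposedly infallible inheritance test. These currents often stay under 100 pA, and electrical leak moves their apparent reversal toward zero. Probably few would qualify, wasting valid cells.

Abandon both requirements, and the long steps, which appear to harm the recordings. Sweep from −60 to +150 mV over two seconds, subtract each sweep's leak as extrapolated from −60 to −30 mV, and read near +145 mV. Recognise Hv1 by its reversible decline in acidic baths and, lastly, roughly 75% block by 200 µM ClGBI.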